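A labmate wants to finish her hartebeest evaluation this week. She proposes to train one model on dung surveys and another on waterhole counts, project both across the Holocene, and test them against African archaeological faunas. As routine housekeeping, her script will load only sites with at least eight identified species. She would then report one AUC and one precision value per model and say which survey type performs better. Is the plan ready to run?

The loading step needs to change. In hartebeest hindcasts checked against Holocene African faunas, excluding species-poor sites reduces AUC, specificity and the true skill statistic, and tends to increase precision and sensitivity. Her housekeeping would shift both headline numbers without readers seeing it. Differences among training datasets persist under such filtering, but a single cutoff gives her no way to show that.

She should load every site and assign it to all time slices overlapping its dates. With thresholds set to maximise sensitivity plus specificity on modern data, she should calculate all five scores on the complete set. She can then reuse the same predictions at minimum richness values of two, three and so on up to eight, which is a sensible endpoint. Each row needs the number of sites left and the proportion containing hartebeest, because a rise in that proportion can improve precision by itself.

I recommend replacing her single pair of scores with this table, unfiltered row first, and basing the verdict on whether the same survey type leads within every row.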